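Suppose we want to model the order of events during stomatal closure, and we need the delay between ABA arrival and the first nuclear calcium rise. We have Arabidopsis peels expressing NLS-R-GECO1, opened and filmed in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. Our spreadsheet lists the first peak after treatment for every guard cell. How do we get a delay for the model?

Take the CaCl₂ out of the recording buffer and film fresh peels. Twenty micromolar sounds negligible, particularly beside all that potassium, but it can keep these nuclei firing. If a nucleus is already firing, its next peak may have nothing to do with ABA. Our spreadsheet would then make the hormone seem faster than it is, and our model could put events in the wrong order.

So give the stomata their three hours of light in the full recipe, and withdraw calcium only when you are ready to record. Capture an image every ten seconds. After five minutes, introduce ABA, changing nothing else, and watch for 45 minutes. Convert fluorescence to fractional change from the baseline mean. Find the first peak that climbs and drops by at least 0.5, assuming your noise permits that threshold, and time its onset from ABA arrival.

We don't know why so little calcium has this effect, and the evidence covers just one nuclear sensor. Run complete mock treatments in both buffers before trusting your delays.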